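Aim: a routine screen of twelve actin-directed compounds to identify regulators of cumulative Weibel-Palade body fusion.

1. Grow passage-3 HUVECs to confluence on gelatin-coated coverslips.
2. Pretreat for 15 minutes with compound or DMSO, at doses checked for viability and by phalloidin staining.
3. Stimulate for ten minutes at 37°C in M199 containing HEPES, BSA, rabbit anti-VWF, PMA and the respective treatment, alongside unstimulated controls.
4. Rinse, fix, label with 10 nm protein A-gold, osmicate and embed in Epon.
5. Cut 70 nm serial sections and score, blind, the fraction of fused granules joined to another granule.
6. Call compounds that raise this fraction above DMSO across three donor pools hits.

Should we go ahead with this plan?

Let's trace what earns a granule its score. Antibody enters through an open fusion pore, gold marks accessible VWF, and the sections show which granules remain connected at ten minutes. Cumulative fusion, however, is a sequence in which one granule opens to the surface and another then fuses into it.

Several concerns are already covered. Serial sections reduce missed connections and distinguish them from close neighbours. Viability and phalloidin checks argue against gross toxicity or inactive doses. The antibody is less clearly harmless, because it is present while the granules discharge and can crosslink VWF at the pore. Does having it in the DMSO arm cancel that? Only if it acts equally under every treatment. Actomyosin helps expel VWF, so control cells may overcome the obstruction while drug-treated cells cannot. Trapped cargo could then hinder membrane retrieval and leave a target for further fusion. A compound that does nothing to cumulative fusion alone could become a hit in all three donor pools, and a normal-looking antibody-only control would not warn us.

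I would not run it as written. I would leave anti-VWF out of the ten-minute stimulation, then fix and label external VWF with antibody and 10 nm gold, without permeabilising. Only compounds that raise the joined fraction under those conditions would count as hits.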